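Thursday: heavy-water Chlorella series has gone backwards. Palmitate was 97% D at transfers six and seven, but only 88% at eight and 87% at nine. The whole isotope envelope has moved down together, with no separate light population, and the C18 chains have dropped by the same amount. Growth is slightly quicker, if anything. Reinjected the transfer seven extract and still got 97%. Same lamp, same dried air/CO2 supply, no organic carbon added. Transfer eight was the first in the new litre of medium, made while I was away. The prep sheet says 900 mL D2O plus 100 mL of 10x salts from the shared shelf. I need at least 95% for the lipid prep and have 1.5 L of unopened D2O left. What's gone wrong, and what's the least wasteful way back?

The shared 10x salts were almost certainly made in H2O. That leaves the medium at 90% D, and 0.9 times 97% is 87%, just where transfer nine landed. The whole envelope shifting fits too. I'll ask whoever made the stock. Only if it was in D2O do I need to check it and the opened bottle by NMR.

I'll make just 250 mL of new medium first, using dry salts in fresh D2O, anhydrous where possible. Alternatively, I can freeze-dry 25 mL of the stock, dry it again from a little D2O, and redissolve, checking pH and precipitation. Trace elements in H2O can stay if they total no more than 1 mL per litre.

Transfer seven is the best inoculum if it's still alive. Otherwise, I'll pellet nine, wash once in new medium, and inoculate 25 mL at 1:50. Regrowth to the same density should give over 96%. I'll confirm by GC/MS, passaging again if needed, before committing the remaining D2O to the prep.

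Blending isn't worthwhile, since even one part old medium to four parts new gives barely 95%. The old batch gets relabelled as 90% and used to maintain an adapted backup, and the prep sheet gets changed to say "salts in D2O".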